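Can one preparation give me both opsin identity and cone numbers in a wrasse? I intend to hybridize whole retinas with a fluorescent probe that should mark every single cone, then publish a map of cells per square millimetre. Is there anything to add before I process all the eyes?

Best answer: Counting fluorescent cells is the usual route, but it generally underestimates densities in the anemonefish Amphiprion akindynos. Wrasses may or may not behave alike, so leave one eye per fish fixed and unhybridized. Count single cones in brightfield and fluorescence in the same hybridized fields, both well and badly stained, then compare with matching fields in the other eye, correcting for shrinkage. If brightfield falls short, use the unhybridized eye. If fluorescence alone does, improve staining or count in brightfield. Publish the probe's densities only if the counts agree.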